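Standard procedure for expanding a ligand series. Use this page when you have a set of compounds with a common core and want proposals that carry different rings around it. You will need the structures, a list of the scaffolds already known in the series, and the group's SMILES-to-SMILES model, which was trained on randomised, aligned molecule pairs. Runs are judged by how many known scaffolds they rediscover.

The usual practice is to submit canonical or randomly rooted SMILES, but these often begin in a substituent. The model seems to preserve beginnings and rewrite endings, which leaves the core exposed.

1. Match a core substructure query to each ligand, so you know which atoms must lead.
2. Shuffle repeatedly with RDKit's RenumberAtoms and write with canonical=False to obtain different traversals.
3. Keep one string that opens with the core, or finishes it soonest, according to _smilesAtomOutputOrder. This step matters most and can raise recall severalfold. Merely rooting at a core atom allows an early detour.
4. If the core must stay and you control decoding, force its opening tokens for a modest further gain. Make sure they neither fix a substituent nor close a site you want varied.
5. Sample thousands of outputs at temperature 1.2, dropping irreparable partial strings, because small budgets miss scaffolds.
6. Pilot this against canonical and randomly rooted inputs at your real budget. Support comes from a single series, so confirm that core retention and scaffold recall both improve.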